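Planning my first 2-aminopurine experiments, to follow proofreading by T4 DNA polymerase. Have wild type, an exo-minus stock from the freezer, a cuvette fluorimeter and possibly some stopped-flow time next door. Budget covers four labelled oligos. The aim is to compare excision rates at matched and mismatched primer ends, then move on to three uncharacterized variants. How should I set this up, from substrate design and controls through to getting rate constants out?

Use single-turnover reactions, following the fluorescence rise as 2-aminopurine (2AP) leaves the primer's 3′ end. Book the stopped-flow, because wild type is too fast for hand mixing.

1. Order two roughly 20-base, HPLC-purified primers with terminal 2AP, one with AT-rich and one with GC-rich neighbours. Unlabelled 30-base templates provide the match (T opposite 2AP) and mismatch (A opposite). Save two orders until after the pilot.
2. Anneal with 20% excess template, since free primer is excised rapidly.
3. Check the signal change in the cuvette, exciting at 310 to 315 nm and reading at 370 nm. Try 25 mM HEPES pH 7.5, 50 mM NaCl and 1 mM DTT at 20°C.
4. Preincubate 400 nM DNA with 2 µM enzyme and 0.5 mM EDTA, then mix equally with 16 mM magnesium chloride. Double the enzyme to confirm saturation.
5. Include DNA alone, no magnesium, single-stranded primer and exo-minus, which reveals fluorescence changes without excision. Confirm that stock's mutation, as residual cutting can appear in long runs.
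6. Average at least five shots and fit an exponential, adding a second only if the residuals require it. These observed rate constants include strand separation and transfer to the exonuclease site.

Run wild type alongside each variant and confirm excision on a denaturing gel. Without stopped-flow, use a few nanomolar enzyme with excess DNA, though those rates may reflect dissociation.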